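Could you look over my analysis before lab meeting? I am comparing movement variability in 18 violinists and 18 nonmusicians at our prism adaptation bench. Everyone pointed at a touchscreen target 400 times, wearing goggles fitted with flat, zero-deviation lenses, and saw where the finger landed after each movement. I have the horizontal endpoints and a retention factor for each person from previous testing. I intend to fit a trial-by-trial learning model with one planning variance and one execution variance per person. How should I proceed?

Endpoints like yours arise from a plan that drifts slightly between movements, fresh execution noise on each attempt, and small corrections after each miss.

When a visual shift drives adaptation, the fast learning state grows and its planning noise appears to grow too, so fixed variances misassign scatter to execution. Your lenses shifted nothing, so that state stays near zero. Go ahead with your plan.

Center each person's endpoints and use the ordinary model, y = x + v and x_next = ax − by + w. Here x is the plan, a is your known retention factor, b is error sensitivity, Var(v) = σ² and Var(w) = s². Track the plan's mean m and variance P with a Kalman filter:

```
S = P + σ²
K = ((a−b)P − bσ²)/S
m_next = (a−b)m + K(y−m)
P_next = (a−b)²P + s² + b²σ² − SK²
```

Maximize the likelihood of y ~ N(m, S) over b, s² and σ². Refit simulated sessions to check precision, then compare planning variance s² and execution variance σ² between your groups.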